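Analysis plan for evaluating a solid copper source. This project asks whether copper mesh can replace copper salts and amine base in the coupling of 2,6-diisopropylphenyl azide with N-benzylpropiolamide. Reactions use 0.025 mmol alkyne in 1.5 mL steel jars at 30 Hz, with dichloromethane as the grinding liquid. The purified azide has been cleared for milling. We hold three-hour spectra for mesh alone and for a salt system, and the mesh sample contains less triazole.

Choosing the better three-hour result is customary, but mesh tested briefly without a reductant may deliver only a small fraction of its potential yield. We will therefore test mesh with and without 1.0 equiv sodium ascorbate, which can help although the copper starts as metal. Both arms and the salt system will be assayed by NMR against an internal standard at 3, 6 and 8 h, with extensions while conversion increases. Sources will be compared only at equal times. Because prior evidence is sparse, we will replicate each arm before accepting or rejecting mesh.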